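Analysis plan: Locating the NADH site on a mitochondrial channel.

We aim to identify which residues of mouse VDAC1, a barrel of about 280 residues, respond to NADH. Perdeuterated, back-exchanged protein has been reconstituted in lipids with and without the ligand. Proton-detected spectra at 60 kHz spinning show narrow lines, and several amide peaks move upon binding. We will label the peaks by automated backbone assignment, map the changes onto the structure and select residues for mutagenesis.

Mapping requires broad assignment coverage. The six standard carbon-matching 3D spectra may deliver only a quarter of this sequence, because overlapping amides obscure which carbons belong together. We will therefore schedule one additional pair from the outset. If trial sensitivity permits, we will record 4D (H)COCANH and (H)(CO)CACONH. Otherwise, we will link nitrogens with 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Either may roughly double coverage. Because that expectation rests on limited evidence, we will rerun the assignment with subsets of spectra, turning to manual extension and verification once gains flatten.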